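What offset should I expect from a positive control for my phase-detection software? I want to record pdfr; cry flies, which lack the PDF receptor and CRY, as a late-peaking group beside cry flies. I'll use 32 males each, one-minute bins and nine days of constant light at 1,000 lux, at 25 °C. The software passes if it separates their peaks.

Best answer: One-minute bins are ample, so time resolution won't limit you. The weak point is treating a difference between groups as a fixed standard while choosing the surroundings freely. When only one group is sensitive to those surroundings, the standard can shrink to nothing.

Brightness does this to your pair, though the mechanism is unsettled. The cry flies keep much the same phase, whereas pdfr; cry flies lag by around five hours in dim light and hardly at all at 1,000 lux. Expect little or no offset, which could make you fail working software. Substituting cry Pdf flies won't provide a fixed lag either, as theirs becomes a lead in bright light.

Without CRY and PDF signaling, "late-peaking" holds only at particular intensities. Record both genotypes at about 30, 300 and 1,000 lux, metered at the tubes. With an established cosine fit, take the peaks on day two, well before the mutant rhythms fade. Repeat the series, then choose as your benchmark a condition with a reproducible gap, probably 30 lux, and label it with the intensity and lamp type.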